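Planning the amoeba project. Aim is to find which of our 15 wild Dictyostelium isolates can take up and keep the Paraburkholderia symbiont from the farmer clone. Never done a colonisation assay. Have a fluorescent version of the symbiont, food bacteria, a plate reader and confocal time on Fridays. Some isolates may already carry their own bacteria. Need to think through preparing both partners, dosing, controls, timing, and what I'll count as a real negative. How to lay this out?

I'll expose each isolate once, then test retention through passage. First I'll screen by Burkholderia PCR and spotting sori on SM/5, cure carriers with tetracycline, and recheck after two antibiotic-free rounds.

I'll adjust fresh bacteria to OD600 1.5, mix 5% symbiont with 95% food, and plate 200 µl with 100,000 spores on SM/5 at 21°C. Each of three runs gets food-only controls and the cured, reinfected farmer.

Plating on Fridays should give week-old sori for confocal, where z-stacks of washed spores will confirm internal bacteria. Imaging amoebae from Wednesday plates covers uptake. I'll then passage spores three times on food alone, using the plate reader only for rough screening.

A real negative means no fluorescence in 300 spores and no symbiont growth from sori, even at 50% symbiont, with the farmer positive. Uptake followed by loss gets scored separately.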